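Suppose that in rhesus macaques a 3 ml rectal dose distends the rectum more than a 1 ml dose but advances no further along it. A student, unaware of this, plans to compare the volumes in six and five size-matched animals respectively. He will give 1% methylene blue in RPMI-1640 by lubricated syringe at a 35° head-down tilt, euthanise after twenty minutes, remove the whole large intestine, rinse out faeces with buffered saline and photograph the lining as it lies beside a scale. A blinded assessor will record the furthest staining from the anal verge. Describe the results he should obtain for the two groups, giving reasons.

He should find about the same furthest staining distance in both groups, with overlapping individual values and no consistent increase at 3 ml.

Methylene blue marks the mucosa that it contacts. Since the extra volume widens the rectum without advancing along it, the dye front ends in the same place. Distension may expose more lining between the folds, but the assessor records only distance from the anal verge. Differences in anatomy and faecal content will produce some scatter.

Post-mortem handling could mislead him if it carried the stain further, or lengthened the gut more, in one group. However, twenty minutes of contact leaves dye bound to the mucosa, whereas free dye shifted during rinsing is quickly diluted and washed away, even at the larger dose. Loss of muscle tone and excision may alter length somewhat, but will do so similarly in size-matched animals whose bowels are photographed unstretched. Neither effect should create a group difference.

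His measurements should therefore correctly indicate that tripling the volume does not extend the dose's reach.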